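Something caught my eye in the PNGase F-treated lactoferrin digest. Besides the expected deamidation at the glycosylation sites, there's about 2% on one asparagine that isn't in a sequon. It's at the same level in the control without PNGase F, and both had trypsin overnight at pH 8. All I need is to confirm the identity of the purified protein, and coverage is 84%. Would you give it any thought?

No, I wouldn't worry about it. About 2% deamidation is ordinary after an overnight digest at pH 8, particularly if the next residue is glycine or serine. Finding the same level in the control shows that it arose independently of PNGase F, during digestion or earlier, so it gives you no reason to suspect an extra glycosylation site.

Coverage of 84% is ample to confirm lactoferrin, assuming it is the dominant hit and matches the expected species. Keep asparagine deamidation as a variable modification and report the identification. For your records, you could write: "Identity was confirmed with 84% sequence coverage. Approximately 2% deamidation at one non-sequon asparagine was present with and without PNGase F, consistent with spontaneous deamidation."

There is no need to repeat anything. If you ever need to measure deamidation in the protein itself, digesting for about four hours nearer pH 7 will reduce this background.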